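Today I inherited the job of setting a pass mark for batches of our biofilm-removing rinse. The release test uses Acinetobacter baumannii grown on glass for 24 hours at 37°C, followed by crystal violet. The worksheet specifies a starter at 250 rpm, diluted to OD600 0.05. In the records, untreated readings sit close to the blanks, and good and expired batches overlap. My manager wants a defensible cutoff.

Most people would add replicates first, but that would leave the signal just as narrow. Shaking the starter reduces this organism's later biofilm on glass, and OD adjustment does not reset it. I will grow starters motionless for about 24 hours at 37°C, then mix and dilute directly to 0.05. Since the gain is uncertain, I will compare blank-corrected signals against age-matched shaken starters, using three independent cultures each. If controls become strong and consistent, I will specify static starters, retest good and expired batches, and derive the cutoff from those readings alone.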